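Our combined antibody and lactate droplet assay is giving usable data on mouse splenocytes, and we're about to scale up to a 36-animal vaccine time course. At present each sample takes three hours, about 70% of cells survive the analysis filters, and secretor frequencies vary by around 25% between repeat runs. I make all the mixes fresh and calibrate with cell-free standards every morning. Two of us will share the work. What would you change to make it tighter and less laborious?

I'd replace the daily mixing and full calibration with batched reagents and a short daily check, then spend the saved time on the 25% variation. Retaining 70% of cells is reasonable, provided you check what is lost and whether losses differ between groups.

- Check counting noise first. Sixteen secretors per run gives a 25% CV from sampling alone, whereas 100 gives 10%. If counts are low, image more droplets or enrich B cells with a kit that retains plasma cells, since some deplete them through CD43.
- Run your most activated cells with and without the lactate mix, comparing whole-droplet antibody fluorescence before filtering. With the mix, some mouse B cells destroy Alexa Fluor 647 signal (other dyes may be unaffected). Cell-free standards miss this, and the fraction varies with immunization and timing, so it could distort your time course. Report fading cells per condition as IgG unmeasurable, and if they are common, take population IgG results from kit-free runs.
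- Reserve one lot of each reagent and make single-use aliquots. Freeze enzymes, probe and standards, keep beads at 4 °C, and combine the lactate mix just before use. Try weekly bead batches after comparing fresh and week-old preparations.
- Run full curves weekly and after lot or instrument changes. Each morning, run only a blank and low and high combined standards, recalibrating if they drift beyond about 15%.
- Standardize cell handling. Keep cells cold, wash immediately before encapsulation to remove released IgG and lactate, and fix the interval to the first image.
- Stagger samples using a second chamber, so one person prepares while the other images. Fixed roles remove operator differences; if you alternate, balance treatment groups between you.
- Lock the analysis script and thresholds, and run a frozen reference splenocyte aliquot at each time point to track drift.

The schedule is probably your biggest constraint, because six mice at three hours each is an 18-hour day. Stagger immunizations so that you harvest three or four daily, with groups mixed across days and run order randomized. If harvest dates are fixed, dye-barcoding and pooling two samples can help, provided you have a spare channel.

Before starting, rehearse one full day with both of you running the same spleen early and late. That will expose operator and holding-time effects. Aim for a CV near 15%, though 25% is workable if you expect severalfold vaccine responses.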